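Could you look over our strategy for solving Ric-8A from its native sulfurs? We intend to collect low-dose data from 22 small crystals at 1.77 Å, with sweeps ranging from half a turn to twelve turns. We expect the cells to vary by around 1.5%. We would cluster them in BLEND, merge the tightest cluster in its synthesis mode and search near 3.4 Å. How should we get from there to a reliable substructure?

Change the merging step to phenix.scale_and_merge. BLEND's synthesis mode calls AIMLESS, which at close to default settings loses the weak Ric-8A signal and leaves SHELXD with almost no correct sites. Expect about nine-tenths of the sites from the same data merged in Phenix.

1. Load all 22 unmerged sets, even those whose own anomalous correlation is about zero. With Ric-8A at this cell spread, the full merge has better anomalous statistics than the tightest cluster and gives as many sites.
2. Lower minimum_datafile_fraction from 0.30 to 0.05 to help retain short sweeps, and check the log to see which files were used.
3. Run SHELXC/D for up to 10,000 trials, with the cutoff where d″/σ reaches about 1.3–1.4.
4. Look for a detached group of high scores on the CCall against CCweak plot, and verify that solution by density modification.

If the signal is good but the search fails, try PRASA. If the Phenix merge itself remains weak, add long, low-dose helical sweeps from your best crystals.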